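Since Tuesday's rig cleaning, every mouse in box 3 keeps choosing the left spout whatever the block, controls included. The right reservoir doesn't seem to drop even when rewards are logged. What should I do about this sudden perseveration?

The right spout almost certainly isn't delivering, and the mice are sensibly going where the reward is. The log only records that the valve was told to open. Pause box 3, and if the mice are water restricted, weigh them and top up their water today, since their logged intake will be too high.

Trigger the right valve by hand while watching the spout. If it clicks but nothing comes out, look for an airlock, closed stopcock, pinched tube or blocked reservoir vent left by the cleaning, then flush with warm water and prime until the bubbles are gone. If it doesn't click, reseat the connector and swap cables with the left valve to tell a dead valve from a dead channel. If liquid comes out on the left, the connections were crossed. Replace the tubing and valve if flushing doesn't restore flow.

Before restarting, weigh 100 deliveries from each side (1 mg is 1 µl), match them to within about 10%, and check the spout position and lick sensor.

Exclude box 3 sessions since the cleaning as an equipment fault. The left bias may outlast the repair, so give some free rewards and forced trials on the right, and resume collecting once the mice follow block switches again. A test drop from each spout every morning will catch this next time.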